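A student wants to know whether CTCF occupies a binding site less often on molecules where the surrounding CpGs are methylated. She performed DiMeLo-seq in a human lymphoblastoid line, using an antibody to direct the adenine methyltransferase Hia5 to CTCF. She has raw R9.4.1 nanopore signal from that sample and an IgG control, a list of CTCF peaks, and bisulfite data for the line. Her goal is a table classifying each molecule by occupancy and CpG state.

**1. Why should she not fill the table from one run of Megalodon's all-context model?**

That model reports both marks, but loses much of its CpG accuracy when nearby 6mA shifts the current. On heavily labelled DNA, it can be little better than guessing. Her occupied molecules would get the worst CpG calls, which could create or conceal an association. The hidden Markov model callers Nanopolish and nanoHiMe stay accurate, even though Nanopolish does not model 6mA.

**2. How should she build the table?**

1. Basecall with Guppy's standard high-accuracy model and align with minimap2.
2. Run `nanopolish index` and then `nanopolish call-methylation`, or use nanoHiMe. Each gives a log-likelihood ratio, LLR = ln[P(signal | methylated) / P(signal | unmethylated)].
3. Score CpGs as methylated at LLR ≥ 1.5 and unmethylated at LLR ≤ −1.5. Leave intermediate calls out of methylation fractions, and remember that closely spaced CpGs share one call.
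4. Call 6mA separately in windows of about 50 bp, since shorter ones are less accurate. Prefer nanoHiMe, although it cannot resolve single adenines. Averaging Megalodon's adenine probabilities per window also works.
5. Sweep the 6mA threshold, taking a nanoHiMe LLR of 32 as a stringent start. At each value, divide the fraction of positive windows within peaks in the CTCF sample by that in IgG. Balance this ratio against sensitivity.
6. Join the calls by read identifier and position, then count molecules in each class.

**3. What should she check before interpreting it?**

She should compare CpG calls with bisulfite values separately inside and outside labelled regions, because genome-wide agreement can hide local errors. She needs mean signed differences as well as correlations, since the direction of any bias is not established.

The evidence is limited to one Megalodon model on R9.4.1. To assess another caller, she can sequence amplified DNA left untreated or treated with M.SssI, Hia5 or both, then compare CpG accuracy with and without 6mA.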